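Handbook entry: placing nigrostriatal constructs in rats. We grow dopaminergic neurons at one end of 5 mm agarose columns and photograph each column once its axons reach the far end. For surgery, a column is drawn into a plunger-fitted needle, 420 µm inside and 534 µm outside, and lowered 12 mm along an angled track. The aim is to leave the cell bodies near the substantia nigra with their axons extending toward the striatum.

Cover the loaded needle with a sealed, pre-slit sheath, and tear it open only at depth. Otherwise brain can enter the bore during descent and crush the construct lengthwise. A fixed plunger protects only the release.

1. Cut 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside, so some remains graspable above the skull. Leave bare shaft above for retraction.
2. Heat-seal one end to exclude tissue, and trim the seal to 0.5 mm.
3. Slit the seal three times lengthwise so it vents air and can tear.
4. Practise in gel, because the seal must survive insertion yet yield to gentle pulling.
5. Load with the cell bodies nearest the tip, since they belong deepest, and fit a sterile sheath.
6. Open the dura, descend fully, and clamp the needle so it cannot shift.
7. Lift the sheath with forceps to break the seal.
8. Withdraw needle and sheath over an independently fixed plunger, laying the column in place.

The evidence is limited and qualitative, so compare a few immediately recovered implants with their photographs, using cleared 2 mm slabs.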